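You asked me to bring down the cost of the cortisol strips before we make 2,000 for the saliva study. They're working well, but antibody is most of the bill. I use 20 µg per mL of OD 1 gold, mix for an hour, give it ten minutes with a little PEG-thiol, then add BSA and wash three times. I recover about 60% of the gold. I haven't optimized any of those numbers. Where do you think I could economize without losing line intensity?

The antibody dose is your best saving, since 40 nm gold at OD 1 often needs only 2 to 6 µg/mL.

1. Test 2, 4, 6 and 10 µg/mL against your current 20. Lower loading often improves competitive assay sensitivity too.
2. Recover more gold with low-binding tubes and two washes, respinning any pink supernatant. Reaching 85% cuts antibody cost by about 30%.
3. Try 20% less conjugate per strip, then less control-line antibody.

Keep the PEG-thiol step short and fixed, since it can displace antibody. If low doses give weak lines, compare with BSA alone.

Choose the cheapest version that preserves both the zero-cortisol line and the curve in spiked saliva. Check dried strips after a week at 37 °C, then make all 2,000 from one pooled lot.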